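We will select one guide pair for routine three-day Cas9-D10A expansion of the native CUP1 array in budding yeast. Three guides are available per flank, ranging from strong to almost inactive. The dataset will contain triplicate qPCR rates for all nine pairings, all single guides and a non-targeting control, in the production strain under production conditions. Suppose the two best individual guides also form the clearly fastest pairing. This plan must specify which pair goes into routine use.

We will select the two best individual guides. That choice can go wrong at CUP1 when it rests on solo rankings alone, because two strong guides can be less than additive and a weaker partner can give faster expansion. Here every weaker partner is already included in the pair data, in the strain and conditions we will use. We will report each pair's mean copies gained per generation with its spread. Whether or not the leading pair reaches the sum of its solo rates, it adds copies fastest, so it goes into production without further screening.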